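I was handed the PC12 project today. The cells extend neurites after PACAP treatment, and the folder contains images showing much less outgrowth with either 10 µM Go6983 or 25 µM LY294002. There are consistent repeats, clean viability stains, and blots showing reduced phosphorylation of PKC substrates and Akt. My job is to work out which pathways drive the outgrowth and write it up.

I may be counting one target twice. Both drugs reportedly affect L-type calcium channels, which PC12 cells express. Nothing in the folder excludes that, since a drug can inhibit its kinase yet stop outgrowth elsewhere.

My priority is unrelated inhibitors: a PKC pseudosubstrate and replenished wortmannin, at most 1 µM. If neurites grow while a kinase stays suppressed, I will call its original hit probably off-target. I will also try PMA and forskolin individually for sufficiency, and titrate nifedipine and diltiazem, checking any block by knockdown. Until independent perturbations agree, I can only write "drug-sensitive".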